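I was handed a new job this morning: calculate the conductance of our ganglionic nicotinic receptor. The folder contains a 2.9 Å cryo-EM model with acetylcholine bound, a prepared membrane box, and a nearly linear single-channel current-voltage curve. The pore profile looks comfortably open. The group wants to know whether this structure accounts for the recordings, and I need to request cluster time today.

My instinct is to pin the backbone to the model so the pore stays open. But that also pins the extracellular domain. If ions enter mostly between its subunits, and those windows are too tight, I could get severalfold too little inward current and invent rectification. I need to let it relax before pinning it, and that can take over half a microsecond.

I'll hold the backbone at 5 kcal/mol/Å² for 5 ns, ease off over 20 ns, and equilibrate freely for 25 ns. Then comes the essential expense: four 1 µs runs with no field and a free backbone. Distance restraints near 0.25 kcal/mol/Å² will keep acetylcholine bound.

I'll follow each domain's RMSD, pore water, and the pore, apical and lateral radii, dropping everything before they settle. Then I'll commit to at least two wet-pore frames with representative windows before seeing any currents. Collapsed frames are useless. If they all collapse, I could restrain just the pore during relaxation, though that is untested.

Each backbone gets restrained to its own frame at 5 kcal/mol/Å², with the deposited model as a control. I'll apply 0, ±100 and ±250 mV through E = V/Lz, with Lz the box height. Each voltage needs at least three 150 ns runs, longer if crossings are rare. Current is net charge over time. I'll compare inward slope, outward slope and their ratio with the recordings, since one matching slope could fool me.

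If odd rectification appears, I'll sort crossings into lateral and apical routes and look for ions that reach the vestibule only to return through the pore. I'll also run the transmembrane domain alone. That overestimates conductance, but losing rectification would implicate the removed domains. Colleagues could then mutate charged residues along the suspected route.

This remedy has little testing behind it, so I expect only partial improvement and will watch for outward overshoot.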